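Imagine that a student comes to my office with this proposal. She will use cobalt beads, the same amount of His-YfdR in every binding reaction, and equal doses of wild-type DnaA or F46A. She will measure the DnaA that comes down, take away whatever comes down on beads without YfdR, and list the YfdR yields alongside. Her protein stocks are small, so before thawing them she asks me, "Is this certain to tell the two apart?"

My answer is yes, this works for these proteins. With binding on ice in 20 mM imidazole and washes at 50 mM, 10 pmol of His-YfdR and 20 pmol of DnaA separate wild type from F46A. She needs standard curves for both proteins and bands in the linear range.

Notice what she has avoided. Wild-type DnaA boosts the amount of YfdR retrieved, and the weakly binding mutant gives no such boost. Had she expressed DnaA per retrieved YfdR, she would have cancelled some of the very contrast she wants. We lack a settled explanation of how binding improves retention, but her comparison doesn't require one.

What I won't promise is that her fold difference equals the fold difference in affinity. She is measuring what survives the washes, and which calculation tracks affinity more faithfully is unproven. Her question, though, was whether she can tell the proteins apart, and she can. So I tell her to thaw the stocks, add a YfdR-only tube, and report the outcome as a difference in DnaA recovered.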